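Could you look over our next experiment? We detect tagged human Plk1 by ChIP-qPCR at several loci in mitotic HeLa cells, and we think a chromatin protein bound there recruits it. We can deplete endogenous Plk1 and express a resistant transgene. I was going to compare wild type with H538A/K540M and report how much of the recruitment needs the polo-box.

Add a cleft mutant before you put a number on that. H538A/K540M removes only the phosphate pincer. The equivalent yeast Cdc5 allele keeps about half to two-thirds of its signal at cohesin, whereas alleles that alter the peptide-binding cleft keep almost none. That lesson comes from a single kinase and partner, and the pincer may suffice at your loci, so compare both types directly.

1. Prepare wild type, H538A/K540M and W414F/V415A/L427A, the counterpart of Cdc5 W517F/V518A/L530A. Include untagged cells.
2. Deplete endogenous Plk1 and harvest every line in the same mitotic arrest.
3. Confirm equal transgene protein levels, bearing in mind that cleft substitutions might impair folding.
4. From ChIP/input at each locus, compute (mutant − untagged)/(wild type − untagged).
5. Change the partner's candidate priming serines and threonines to alanine in groups, including those outside Cdk motifs. Check that it stays on chromatin, and measure Plk1 again.

If both Plk1 mutants reach background, the pincer was enough. If only the cleft mutant does, your original design would have understated the polo-box's contribution.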